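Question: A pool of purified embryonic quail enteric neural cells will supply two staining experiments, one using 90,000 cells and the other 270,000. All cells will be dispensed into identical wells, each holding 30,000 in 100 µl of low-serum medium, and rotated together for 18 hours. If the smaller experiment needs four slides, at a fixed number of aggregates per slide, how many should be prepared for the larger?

Model answer: Predicting cluster number from cell input assumes that cluster size stays put. That can fail when more material shares the same space. In dense suspensions these cells make smaller, disproportionately numerous aggregates, probably because many clusters arise together, consume the free cells and then fuse poorly.

Such an effect needs a difference in density, and there is none here. Every well holds 0.3 million cells/ml, and the larger experiment simply has nine wells instead of three. Each should yield much the same number and size of aggregates, so ordinary proportion applies. Prepare twelve slides.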